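Two hundred thousand cells can carpet the porous membrane of a small migration chamber. Left there for long, a line whose individual cells move well may send fewer across than its control, probably because its stickier cells hold one another back.

Yeast screens can mislead too. Mutants are scored by the volume that they gain before committing to division, but gain depends on growth rate as well as time, so slow growers appear to commit early. Each assay reports a blend of the intended property and a bystander.

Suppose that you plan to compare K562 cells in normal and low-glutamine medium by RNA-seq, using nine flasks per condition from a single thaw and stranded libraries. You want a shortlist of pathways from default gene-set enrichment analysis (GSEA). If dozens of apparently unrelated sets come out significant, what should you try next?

Ask what else goes into the ranking, because anything that moves a score can manufacture hits. In GSEA's signal-to-noise ratio, the bystander corresponding to stickiness or growth rate is read count. Flasks from one thaw often have low dispersion, or little variation beyond counting noise, so a given fold change scores higher in an abundant gene. Sample permutation leaves such scores out of the null distribution, and sets containing a few of them look enriched even with ample replicates.

Unlike a crowded membrane, this can be dealt with in the analysis, by switching to preranked GSEA when the bias shows.

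1. Estimate dispersions from raw counts with edgeR. Cell lines typically have medians around 0.02–0.13, so check each dataset.
2. Calculate scores from median-of-ratios normalized counts, and make boxplots in bins of 1,000 genes sorted by mean count.
3. If widening continues beyond a few tens of reads, run all expressed genes through unweighted preranked GSEA with gene-set permutation.
4. Cross-check your shortlist with camera, since correlated genes inflate preranked significance.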